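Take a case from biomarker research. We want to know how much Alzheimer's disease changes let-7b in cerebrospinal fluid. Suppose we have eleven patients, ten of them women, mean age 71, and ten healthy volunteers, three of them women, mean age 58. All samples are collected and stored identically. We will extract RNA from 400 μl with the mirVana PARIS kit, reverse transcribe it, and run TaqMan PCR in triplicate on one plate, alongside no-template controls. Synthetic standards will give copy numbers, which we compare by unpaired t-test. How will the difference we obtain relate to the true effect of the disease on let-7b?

Let's follow let-7b from its source. Neurons, glia and blood cells release it, in vesicles or bound to protein, and CSF turnover clears it. Disease may change release, but ageing also affects cell loss, barrier permeability and clearance, and sex may affect expression. Our patients are thirteen years older and 91% female, against 30% of controls. For a modest disease effect, modest age or sex effects would be enough to distort the answer, and we have no grounds to assume they are negligible.

Next comes the tube. Blood cells are rich in let-7b, so a traumatic tap can add some, while spinning leaves the cellular fraction behind. Identical handling makes this mainly a source of scatter, though we should check for blood.

During extraction, some RNA stays at the phase boundary or on the filter. Standards added afterwards miss that loss, so we underestimate copies. Similar recovery in both groups would shrink the absolute difference but preserve the ratio, and a spike-in would track it. Reverse transcription and PCR then report what survives, and the t-test attributes none of it to any particular cause.

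So we obtain the disease effect mixed with age and sex effects, scaled by recovery. It could overstate, understate or even reverse the true effect, and these data cannot tell us which. Regression would be fragile with 21 people and only one male patient. To estimate the disease effect, we need controls matched for age and sex, here mostly women around 71.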